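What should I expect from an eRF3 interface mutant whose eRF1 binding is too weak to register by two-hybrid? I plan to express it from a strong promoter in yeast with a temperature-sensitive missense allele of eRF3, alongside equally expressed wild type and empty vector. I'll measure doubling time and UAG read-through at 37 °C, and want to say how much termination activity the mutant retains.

Best answer: Your cells may contain two versions of the protein, one of which you're assuming is invisible. Losing an activity doesn't necessarily end a molecule's interactions, so it can obstruct things in ways that a deletion never would. A worm gene regulator stuck in repressor mode, for example, lowers its targets' expression further than knocking it out does.

The potential obstacle here is heat-inactivated eRF3 bound to eRF1. Your wild-type control can claim a good share of eRF1, but an equal amount of a weak binder may get very little. You may therefore see slow growth and high read-through from a mutant that would manage well alone. A blank two-hybrid result doesn't rule out good function.

This won't necessarily happen. Labs get mixed results, and with proteins that form assemblies with themselves, the resident can make a bad mutant look healthy. Check whichever result you get.

Put the same constructs into a strain whose chromosomal eRF3 can be shut off with doxycycline, and show that the resident disappears using a blot that distinguishes it from your mutant. Repeat growth and read-through at 37 °C, since the reporter in your original host shares any bias. Quote the mutant's activity from those depleted cells.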